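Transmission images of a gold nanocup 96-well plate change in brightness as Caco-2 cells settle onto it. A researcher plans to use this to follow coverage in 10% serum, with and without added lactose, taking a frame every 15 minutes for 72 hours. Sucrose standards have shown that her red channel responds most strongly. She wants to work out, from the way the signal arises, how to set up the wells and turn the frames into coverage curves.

The sensor's field decays within a small fraction of a cell's height. Roughly, then, signal is proportional to attached cell number × contact area per cell × exp(−gap/decay length).

The last two factors depend on adhesion, which serum on bare gold supports only modestly. Positively charged polyethyleneimine (PEI) attracts negatively charged cells and helps them spread, typically yielding more signal than bare gold, poly-L-lysine or collagen IV. Therefore incubate every well, blanks included, with 50 µL of sterile 100 µg/mL PEI for two hours at 37°C. Wash twice with sterile water, because free PEI is toxic.

The first factor depends on seeding. Use 20,000 cells in 100 µL, as 10,000 tends to leave the signal sparse.

Coating and lactose also alter refractive index, so record the baseline after coating, in matching warm medium, before seeding. Then corrected intensity = red pixel intensity − mean cell-free background. Track its amplitude and the area covered.

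This reasoning cannot predict the gain, and laboratories disagree about it. Measure it against uncoated wells, with and without lactose.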